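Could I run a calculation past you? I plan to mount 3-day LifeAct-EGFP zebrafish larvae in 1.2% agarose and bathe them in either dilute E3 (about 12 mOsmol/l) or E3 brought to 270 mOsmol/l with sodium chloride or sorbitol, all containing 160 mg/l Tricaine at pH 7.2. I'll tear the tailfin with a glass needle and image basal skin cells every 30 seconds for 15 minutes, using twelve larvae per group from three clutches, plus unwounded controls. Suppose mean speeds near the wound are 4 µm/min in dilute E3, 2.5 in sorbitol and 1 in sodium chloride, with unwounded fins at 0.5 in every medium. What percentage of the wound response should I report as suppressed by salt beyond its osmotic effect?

I picture myself as a basal cell in this fin. While the larva is mounted and waiting, the outer epidermis shields me from the bath, which fits the identical unwounded speeds. Then the needle lets the medium in. Dilute E3 makes me swell and strips away surrounding salt, sorbitol removes the osmotic shock but still lowers the salt, and sodium chloride largely prevents both. I respond within minutes, so the imaging catches me in the relevant state.

Would Tricaine change what I do? I have been exposed to roughly 0.6 mM throughout, at the same pH in every group. It silences voltage-gated sodium channels in nerves, but my immediate crawling depends mainly on local wound signals and actin, whereas regeneration involves days of growth. To create the salt effect, the drug would have to remove over half my wound-induced speed selectively in sodium chloride. I reach 4 µm/min in its presence, and I see no good reason to expect so large an interaction.

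Might the agarose delay the medium reaching me? Small solutes take roughly ten to twenty minutes to equilibrate through a millimetre of gel, with sorbitol slower than salt. That would matter if wounding immediately followed a switch from dilute medium, but making the agarose in the test medium or allowing it to equilibrate removes the difference.

Subtracting the 0.5 baseline, I get responses of 3.5 µm/min in dilute E3, 2.0 in sorbitol and 0.5 in sodium chloride. I would report that salt suppresses an additional 43% of the full wound response beyond its osmotic effect, calculated as 1.5/3.5. Osmolarity accounts for another 43%, giving 86% in total. The same result can be expressed as 75% of the response remaining in sorbitol, or 1.5/2.0, so I would state the denominator and note that the larvae were anaesthetised.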